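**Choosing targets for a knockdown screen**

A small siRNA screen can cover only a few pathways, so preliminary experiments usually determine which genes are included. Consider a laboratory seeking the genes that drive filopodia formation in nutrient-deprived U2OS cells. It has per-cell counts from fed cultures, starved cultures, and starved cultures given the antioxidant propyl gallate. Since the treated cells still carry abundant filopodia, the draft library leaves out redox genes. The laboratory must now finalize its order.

The omission is premature, because an antioxidant can remove one oxidant while making another. At 20 µM, propyl gallate raises filopodia number in starved U2OS cells. It probably acts like superoxide dismutase, converting poorly permeant extracellular superoxide into H₂O₂, which enters cells and signals.

Three comparisons should precede the order. Most importantly, starve cells for two hours with and without 60 µg/mL catalase, which destroys H₂O₂ in the medium. Next, give fed cells 0.2 mM H₂O₂ for the same period. Finally, apply propyl gallate to fed cells, starved cells, and starved cells with catalase, keeping ethanol constant. For each independent experiment, use mean counts to express inhibition as (starved − starved with catalase) / (starved − fed).

Redox genes belong in the library if catalase suppresses the response and peroxide recreates it. Loss of the gallate enhancement under catalase reinforces that choice. NADPH oxidases are then sensible candidates, although their role is only inferred and the screen must test it. A negative catalase result does not justify discarding genes involved in intracellular oxidant signaling.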